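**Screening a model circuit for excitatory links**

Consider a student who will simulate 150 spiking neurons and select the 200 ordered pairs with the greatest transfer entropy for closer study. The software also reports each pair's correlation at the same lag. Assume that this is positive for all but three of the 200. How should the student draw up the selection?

Most people would sort by transfer entropy and take the top entries, and here that is sound. The practice fails in simulated networks when anticorrelated pairs, which usually lack a synapse, fill the upper ranks and displace excitatory connections. Keeping only positively correlated pairs then recovers many more synapses.

In this example, 197 of the 200 would pass that filter anyway, so it could replace only three candidates. The student should use the unsigned ranking and take the selected pairs forward for closer study.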